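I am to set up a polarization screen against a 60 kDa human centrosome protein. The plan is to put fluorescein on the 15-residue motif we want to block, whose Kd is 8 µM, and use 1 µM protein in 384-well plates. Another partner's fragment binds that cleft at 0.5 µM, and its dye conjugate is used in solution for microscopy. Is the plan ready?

Too small a change in tumbling would be the usual fear, but 60 kDa dwarfs this peptide. What stops me is that an untried modified molecule supports the whole measurement. Additions can alter what their carrier touches. Two bacterial shell proteins, for instance, seem to associate poorly when both are tagged at the same end, for reasons nobody has established.

My dye might similarly spoil binding or solubility, which only testing would reveal. Even a faithful conjugate would be just 11% bound, so real inhibitors could vanish into noise.

It isn't ready. The dye needn't go on the motif I want blocked, so I'll label the tighter fragment, check its solubility in my buffer and measure its Kd. I'll start near 0.55 µM protein with 0.1 µM tracer. My motif stays unlabelled, and titrating it to 160 µM should bring polarization down toward the free value.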